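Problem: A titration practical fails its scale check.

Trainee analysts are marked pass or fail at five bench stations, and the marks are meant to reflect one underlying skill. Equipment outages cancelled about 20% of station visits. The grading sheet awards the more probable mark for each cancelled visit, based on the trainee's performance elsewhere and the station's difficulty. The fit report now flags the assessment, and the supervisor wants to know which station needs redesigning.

Likely cause: The awarded marks follow a sharp threshold, whereas the Rasch model expects a smooth probability of passing. This distortion survives refitting and can frequently make a valid assessment fail, even when outages strike at random.

Remedy: Reset cancelled visits to missing, fit the actual marks by marginal maximum likelihood, and repeat the fit test.

Check: The evidence is narrow, covering short scales and the Q1 test. Before redesigning anything, repeatedly simulate marks from your fitted model, delete 20%, rerun your analysis, and count the false rejections.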